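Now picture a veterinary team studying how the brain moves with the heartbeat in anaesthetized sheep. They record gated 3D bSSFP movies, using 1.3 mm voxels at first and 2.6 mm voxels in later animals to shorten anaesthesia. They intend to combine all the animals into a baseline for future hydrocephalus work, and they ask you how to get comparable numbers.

You might guess that bigger voxels just wash motion out. But phase-based optical flow reads movement from brightness, and a fluctuating blend of brain and fluid may fool it. Past about 1.8 mm, estimates can grow, even with identical matrices and smoothing in millimetres. So tell them to use 1.3 mm throughout and set the coarse scans aside. That boundary rests on thin evidence and may differ in sheep. Before combining anything, they should scan one animal repeatedly at both sizes and confirm agreement within repeat variability.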